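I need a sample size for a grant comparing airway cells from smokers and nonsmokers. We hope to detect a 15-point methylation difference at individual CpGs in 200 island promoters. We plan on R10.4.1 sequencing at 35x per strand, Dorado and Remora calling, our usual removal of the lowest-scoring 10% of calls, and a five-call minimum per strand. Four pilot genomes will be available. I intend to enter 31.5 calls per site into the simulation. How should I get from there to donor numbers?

Replace the 31.5 with the passing counts at your actual targets. Multiplying depth by 0.9 assumes that every region gives up the same share of calls, but islands and promoters give up more. Near your depth, something like a tenth of island sites can be filtered below five calls. That amount is weakly supported, so let your pilot supply the figure for the grant.

1. Determine the confidence cutoff across the whole genome and hold it fixed. Save total and passing calls for every site, keeping strands separate.
2. Count sites that have five calls before the cutoff and fewer afterwards. Do this for each genomic context and for your 200 promoters. Report sites that were already short separately.
3. Flag surviving sites whose rejected fraction is above the genome-wide fraction. In CpG-rich promoters, precision in calling these methylated runs about 7 to 10 percentage points below that for such promoters overall.
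4. Settle the caller. If few targets are lost or flagged, keep Remora and disclose the loss. If many are, move to Rockfish, which keeps all calls and is more accurate at flagged CpG-rich promoter sites. Budget for its heavy computing, and do not promise better genome-wide correlation with bisulfite.
5. Simulate donors using the target-site counts from the chosen pipeline, including sites that miss the minimum. Add your 15-point difference, plausible variation between donors and your multiple-testing correction. Increase group size until you reach the power you want.

Rockfish cannot distinguish 5mC from 5hmC, so an aim requiring both would tie you to Remora. You could then try more sequencing where raw depth is close to five, but it may not help. Nobody knows whether lost sites mainly start with few reads or are ambiguous in most reads. A looser cutoff would first need checking against bisulfite data.

Your present aim allows either caller, so let the pilot counts choose it and request the donor number from step 5.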